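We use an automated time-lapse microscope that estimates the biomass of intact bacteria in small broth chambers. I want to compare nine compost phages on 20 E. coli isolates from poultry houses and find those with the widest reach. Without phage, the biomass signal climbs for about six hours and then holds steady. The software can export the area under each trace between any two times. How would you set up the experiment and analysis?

The most important setting is the pair of export times. Use infection and 24 hours later for every chamber.

It is tempting to finish at six hours, because conventional virulence scoring ends when the control becomes stationary. However, some phages let biomass build normally and destroy it afterwards. Until that happens, a biomass trace looks like that of a resistant isolate, whether it comes from a camera or a photometer.

1. Check with diluted cultures that the signal follows biomass up to full density, and that the chambers last a day without drying.
2. Load exponential cultures at the equivalent of OD600 0.1, with about one phage per ten cells. Give each isolate several chambers without phage.
3. Take images every 15 minutes for 24 hours.
4. Export background-corrected areas and calculate R = area with phage / area of the same isolate alone.
5. Score R below 0.8 as suppression. That working threshold comes from optical density measurements, so make sure your untreated chambers vary by clearly less than 20%.
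6. Rank the phages by how many isolates they suppress. Alongside, give the earliest time at which each pair's accumulated area ratio is below 0.8.
7. Export again with a six-hour endpoint and view the footage wherever the verdict differs. Look for cells disappearing late, as opposed to early killing followed by regrowth. Late lysis is documented for only a narrow set of phages, and this shows whether yours share it.
8. Try a longer recording if treated biomass is still falling relative to controls in the final frames.
9. Plate dilutions of purified phage to verify hits, trying 0.3% top agar if plaques are invisible. Sequence promising candidates to remove temperate ones.

Overnight regrowth is little reason to stop sooner. A phage that holds growth back for many hours has usually removed enough area to remain a hit.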